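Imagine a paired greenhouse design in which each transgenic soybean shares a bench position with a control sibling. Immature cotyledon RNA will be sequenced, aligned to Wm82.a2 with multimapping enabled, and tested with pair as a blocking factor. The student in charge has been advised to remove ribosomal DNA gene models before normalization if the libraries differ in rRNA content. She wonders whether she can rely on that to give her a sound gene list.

Question 1. Can she count on the removal?

She can count on it to take the rDNA models off the list. That matters, because they withstand ordinary filtering and can constitute a quarter to a third of the models lower in a transgenic line. Pairing does not tell them apart from mRNAs. Removal is the first thing to try with uneven rRNA, but it has not been shown to improve results for other genes. Comparing the two runs will show whether those calls change.

Question 2. How does she find the models and judge unevenness?

She aligns her hits to known nuclear and organellar rRNAs, checks ambiguous matches, and keeps ribosomal protein genes as their own class. For each library, she divides rRNA-matching reads by all reads, counting none twice, and plots the fractions by genotype and extraction batch.

Question 3. What should she report?

She gives totals for both directions, with and without rDNA. If the fractions are even, she interprets the remaining hits. If they are uneven, she removes the models, repeats normalization and the paired test, and presents that run beside the original.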